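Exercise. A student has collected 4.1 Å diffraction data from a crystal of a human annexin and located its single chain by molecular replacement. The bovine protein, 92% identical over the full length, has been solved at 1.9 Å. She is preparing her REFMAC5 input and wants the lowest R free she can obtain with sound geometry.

Should she include riding hydrogens, given that they add no parameters?

No, she should write MAKE HYDROGEN NO. They ordinarily increase R free by approximately half a point here. Versions may differ, which refining both ways would reveal.

Should she fix a low X-ray weight?

No, the automatic choice is usually better.

How should she use the bovine structure?

She should impose its ProSMART restraints for 40 cycles (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2), then exchange them for jelly-body restraints at sigma 0.01 for 20, letting her data reshape the model.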